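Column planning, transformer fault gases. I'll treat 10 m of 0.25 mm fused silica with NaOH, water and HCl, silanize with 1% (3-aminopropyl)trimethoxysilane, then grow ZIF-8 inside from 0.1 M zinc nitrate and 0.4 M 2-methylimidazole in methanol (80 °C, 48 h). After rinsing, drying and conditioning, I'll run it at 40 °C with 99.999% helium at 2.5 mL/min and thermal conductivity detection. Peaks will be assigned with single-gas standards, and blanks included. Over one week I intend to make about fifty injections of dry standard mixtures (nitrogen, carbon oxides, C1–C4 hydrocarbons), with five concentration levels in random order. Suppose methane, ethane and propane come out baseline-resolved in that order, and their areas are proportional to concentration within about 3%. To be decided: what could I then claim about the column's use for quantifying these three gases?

Your calibration assumes that early and late injections meet the same column, so coating loss is worth considering. It would have to merge peaks or shift areas by more than about 3% to matter. ZIF-8 grown on an aminosilanized wall should readily tolerate fifty dry injections at 40 °C in helium. Your random order would also turn drift into scatter, so sustained resolution and proportionality would argue against meaningful deterioration.

The larger difference is between your standards and real transformer gas, which can carry moisture, oil vapour and very unequal component concentrations. Those effects would not cancel against dry standards, and a large air or ethylene peak could obscure a trace neighbour. That limits extrapolation, but does not undermine the measurements you propose.

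You could claim that the column separates methane, ethane and propane and supports their quantification in these dry mixtures, with response proportional within about 3% over the tested range and week of use. Give each gas its own calibration, since thermal conductivity responses differ, and use your single-gas runs to document separation from the other components. Performance on oil-extracted samples, trace detection limits and longer service life would need separate validation.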